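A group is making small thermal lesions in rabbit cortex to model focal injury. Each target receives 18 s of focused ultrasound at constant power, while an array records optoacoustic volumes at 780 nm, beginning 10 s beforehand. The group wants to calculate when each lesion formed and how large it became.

Coagulating brain can lose optoacoustic signal while it is still being heated. Write S ∝ ΓμΦ, the product of Grüneisen parameter, absorption and fluence. With absorption steady, the change from the baseline median B is

(S − B)/B = (Γ/Γ₀)(Φ/Φ₀) − 1.

Warming alone raises Γ, giving roughly A(1 − exp(−t/τ)). Coagulation increases scattering, which probably lowers Φ and bends the trace downward. The core can thus finish below its surroundings, so damage must be read from an interrupted rise rather than the greatest gain.

Drop voxels that fall from the outset. Average the rest in 0.25–0.5 mm shells of r = √(x² + y² + (z/h)²), with z along the beam and h the axial-to-lateral focal width ratio. The innermost downturn gives the probable onset. Fit the exponential to sonication frames only, and flag shells that rise above noise, break off and give R² < 0.95. The outermost flagged shell's two radii give a coarse range for V = (4/3)πhr³.

Findings differ between laboratories, so verify the downturn and cutoff against rabbit histology.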